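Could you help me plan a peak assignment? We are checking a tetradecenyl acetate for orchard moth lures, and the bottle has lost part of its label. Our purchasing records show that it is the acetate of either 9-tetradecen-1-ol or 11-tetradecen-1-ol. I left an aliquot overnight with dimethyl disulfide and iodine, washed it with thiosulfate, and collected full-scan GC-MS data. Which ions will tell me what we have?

Your spectra arise because iodine promotes addition of one methylthio group to each carbon of the double bond. Electron ionization then breaks the bond between those carbons, giving two fragments that reveal its position.

That reading becomes unreliable when the carbon bearing the acetate directly adjoins the double bond. Such allylic acetates mostly exchange acetate for a methylthio group, giving two isomeric thioethers that remain unsaturated. Both your candidates have their acetate on C1, far from the double bond, so the ordinary assignment applies.

1. Add 94 to the starting mass of 254, and find the adduct at m/z 348.
2. Plot m/z 117 and 231. A strong pair in that peak identifies 9-tetradecenyl acetate.
3. Plot m/z 89 and 259, the corresponding pair for 11-tetradecenyl acetate.
4. Confirm which fragment carries the acetate by its loss of acetic acid, giving 171 from 231 or 199 from 259.

Label the bottle according to the pair you find. You need neither a four-day reaction nor a separate hydrogenation.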